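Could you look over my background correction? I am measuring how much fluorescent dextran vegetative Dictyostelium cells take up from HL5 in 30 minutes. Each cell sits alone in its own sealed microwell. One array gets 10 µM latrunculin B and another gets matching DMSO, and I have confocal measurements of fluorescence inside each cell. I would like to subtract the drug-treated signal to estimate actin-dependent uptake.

Subtract mean fluorescence under latrunculin from the DMSO mean within each experiment, just as you propose. Then average across independent runs and report latrunculin-sensitive uptake.

This drug misleads when Dictyostelium cells can exchange cargo with their neighbours. At your dose it boosts nanotube numbers some 25-fold, so an assay needing tube-free cells would use 50 µM cytochalasin D. Your cells are individually enclosed and have no partner to connect to. Their dextran comes from the medium, mainly through macropinocytosis, which latrunculin inhibits. Your control suits the question.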